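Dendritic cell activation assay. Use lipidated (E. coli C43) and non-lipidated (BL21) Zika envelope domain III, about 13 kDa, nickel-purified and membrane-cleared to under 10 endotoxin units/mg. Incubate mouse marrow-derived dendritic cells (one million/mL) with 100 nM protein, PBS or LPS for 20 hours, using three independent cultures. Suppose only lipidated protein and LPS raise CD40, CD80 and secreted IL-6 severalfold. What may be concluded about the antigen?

The main alternative to activation by the antigen is residual endotoxin, particularly since the proteins come from different strains and a lipidated protein may retain more LPS. The dose settles how much this matters. At 13 kDa, 100 nM is 1.3 µg/mL, so fewer than 10 units/mg contributes under 0.013 units/mL, roughly 1 pg/mL of LPS. Severalfold increases in CD40, CD80 and IL-6 generally require tens to hundreds of times more. The endotoxin measurement would have to be a gross underestimate, making this explanation unlikely.

Co-purified E. coli lipoproteins could also stimulate the cells and would escape an endotoxin test. However, the purified antigen should greatly outnumber them while carrying the same kind of lipid anchor, so it is the likelier stimulus.

The reasonable conclusion is that the lipidated antigen activates mouse dendritic cells in vitro at 100 nM, whereas domain III alone does not, supporting a built-in adjuvant effect of the lipid moiety. TLR2 is the expected receptor, although demonstrating that requires blockade or deficient cells. Improved antibody responses or protection against Zika would need separate testing.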